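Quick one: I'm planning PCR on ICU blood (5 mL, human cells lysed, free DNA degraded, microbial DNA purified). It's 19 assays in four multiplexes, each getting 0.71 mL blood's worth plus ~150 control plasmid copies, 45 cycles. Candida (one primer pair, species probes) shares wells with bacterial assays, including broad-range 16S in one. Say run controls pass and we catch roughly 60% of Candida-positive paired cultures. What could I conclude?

Let's compare what each method receives. A culture bottle gets roughly 10 mL of blood, while our reaction represents 0.71 mL. Candidaemia often runs at one cell per mL or less. At one per mL, only about half of 0.71 mL portions contain a cell. Lysing before splitting helps if our target is multicopy, but losses and tough yeast walls work against us. Scarcity alone could plausibly give 60%.

Next, do passing controls exclude competition? They show that 150 plasmid copies amplify, whereas Candida may supply only a few templates. The 16S assay also amplifies reagent DNA, even in sterile blood, so that well always has a competitor. Tenfold more template gives only about a three-cycle lead, usually tolerable, but a much greater bacterial load could suppress late Candida amplification. That loss would spare the cultures and need not show in our controls.

We could conclude that this whole workflow detects about 60% of culture-positive cases, so a negative cannot exclude candidaemia. We could not identify the cause or declare the multiplex sound. Low input is likeliest, but we should run missed eluates and few-copy Candida spikes in singleplex and full multiplex side by side. Rescue in singleplex would implicate interference.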